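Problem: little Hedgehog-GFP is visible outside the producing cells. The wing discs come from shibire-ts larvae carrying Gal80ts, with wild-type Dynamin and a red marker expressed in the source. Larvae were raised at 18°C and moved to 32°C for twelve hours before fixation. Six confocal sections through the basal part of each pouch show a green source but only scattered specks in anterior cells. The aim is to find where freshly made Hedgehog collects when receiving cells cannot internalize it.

Most people first raise the laser power or start expression earlier, hoping to see basal membranes light up. That expectation comes from constitutively expressing discs, which already hold a gradient when the block starts. Their basal signal may be redistributed old protein or reflect a larger dose. Hedgehog induced together with the block forms apically biased puncta, with some basolateral ones and no basal membrane buildup. Keep your timing and change where you look.

1. Shift from 18°C to 32°C for 8 to 24 hours, alongside uninduced, unblocked and constitutively expressing controls. Fix promptly, since minutes at room temperature may partly release the block.
2. Collect full-depth stacks, including the lumen, at about 0.5 µm spacing. This is the main correction. Choose display planes from XZ projections, expecting apical and subapical levels, and distinguish any expressing peripodial cells above them.
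3. Set intensity and volume thresholds so that uninduced discs yield few particles. Start with a minimum volume of 0.03 µm³.
4. Measure each particle's shortest three-dimensional distance to the marked source. Divide binned counts by each disc's total before averaging. Compare per-disc medians, 90th percentiles and fractions within the high-Patched stripe, about 8 µm wide.
5. Score puncta against cortical phalloidin and Patched in orthogonal views, since they need not be endosomes. A good block leaves nearly all at cell surfaces, with no cytoplasmic Patched-positive Hedgehog particles.

If induced discs show continuous basal labelling, check unshifted siblings for leaky expression. Do not count particles for Hedgehog lacking cholesterol, which coats apical surfaces and the lumen too continuously.

The apical bias is qualitative and rests on few discs with tagged, Gal4-driven protein, so confirm it in your own side views. Fixation can destroy thin basal protrusions, and sites of accumulation do not establish a transport route.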